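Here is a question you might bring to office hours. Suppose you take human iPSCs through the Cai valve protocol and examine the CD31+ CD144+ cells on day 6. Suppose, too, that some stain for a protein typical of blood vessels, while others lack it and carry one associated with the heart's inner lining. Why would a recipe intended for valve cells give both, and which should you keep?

The likely reason is that the recipe makes a mixture of endocardial and vascular cells, both of which carry CD31 and CD144. The split itself is real: this pool sorts live into LEPR+ CLDN5− and CLDN5+ fractions. And in human fetal heart, LEPR transcripts are concentrated in endocardium, while CLDN5 transcripts are abundant in vessels and virtually missing from endocardium.

The cause isn't settled, however. A single immature population, with marker levels varying from cell to cell, could give the same picture. Nor should you assume different behavior. Both fractions express plenty of H19, and both become spindle-shaped when it is knocked down.

As for which to keep, start with the live CD144+ LEPR+ CLDN5− cells. Don't use NPR3 as a tiebreaker, since its RNA is undetected in fetal valve endothelium. Instead, compare both fractions and the parent pool for endocardial ADGRG6, ART4 and TMEM108 and vascular PDGFB, A2M and PREX2. If your fraction is the most endocardial and least vascular of the three, take it forward and examine its valve genes.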